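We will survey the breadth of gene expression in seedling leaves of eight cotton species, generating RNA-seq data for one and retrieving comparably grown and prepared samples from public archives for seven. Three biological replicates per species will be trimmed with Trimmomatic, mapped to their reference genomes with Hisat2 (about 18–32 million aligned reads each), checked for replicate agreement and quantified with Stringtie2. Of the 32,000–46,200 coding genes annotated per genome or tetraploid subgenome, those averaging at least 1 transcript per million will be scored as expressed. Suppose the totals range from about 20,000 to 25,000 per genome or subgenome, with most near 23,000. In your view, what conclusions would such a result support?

If this survey misled despite good replicate agreement, the cause would be something shared by all replicates of a species, such as its annotation or source laboratory. Annotations differ by up to 14,200 genes, but extra models tend to be weakly expressed or silent, while well-expressed genes are usually captured. With comparable preparation and 18–32 million aligned reads, a typical gene at 1 TPM receives roughly tens of reads. These differences could reorder close species but are unlikely to manufacture the overall similarity.

Normalisation is another step that replicates cannot check. If a tetraploid is quantified whole, two subgenomes share one million transcripts, making the cutoff effectively twice as strict. Only genes between about 1 and 2 TPM on the diploid scale would be lost, roughly 5–10% of the count. That matters for interpreting a small subgenome deficit, but leaves the broad pattern intact.

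The result would support the conclusion that cotton seedling leaves express a broadly similar number of coding genes, about 23,000 per genome or subgenome at this threshold, with tetraploids expressing roughly twice that number of gene copies overall. It would not establish that the same genes are expressed, that their levels are conserved, or that small differences between species are biological.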